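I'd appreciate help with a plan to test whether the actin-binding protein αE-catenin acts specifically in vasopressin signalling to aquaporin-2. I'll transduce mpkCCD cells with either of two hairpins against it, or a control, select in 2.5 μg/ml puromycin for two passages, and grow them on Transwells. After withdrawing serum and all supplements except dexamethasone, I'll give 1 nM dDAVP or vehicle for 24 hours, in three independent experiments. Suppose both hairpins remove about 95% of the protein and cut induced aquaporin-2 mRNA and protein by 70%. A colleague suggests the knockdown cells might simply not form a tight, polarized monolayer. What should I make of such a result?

Your colleague's suggestion turns on what this particular protein does. Many actin-binding proteins can be depleted without wrecking an epithelium, but αE-catenin is the core link between the E-cadherin–β-catenin complex and actin. Losing it weakens adherens junctions and commonly impairs tight junction assembly and polarity. With 95% removed, and little prospect of other α-catenins compensating in kidney epithelial cells, a defective monolayer is likely. Your cells must also rebuild their junctions after two passages without the protein, which is more demanding than maintaining existing ones.

That defect could readily be large enough to explain a 70% fall. Strong aquaporin-2 induction in mpkCCD cells depends on a confluent, differentiated epithelium, with vasopressin acting through basolateral V2 receptors. Poorly organised cells that keep proliferating may have less receptor or less capacity to transcribe the gene, lowering both mRNA and protein. Agreement between two hairpins makes an off-target effect unlikely, but both would cause the same junctional defect. Even rescue with resistant αE-catenin would restore junctions and induction together, so it would not distinguish the explanations.

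I would conclude that αE-catenin is needed for full aquaporin-2 induction in this culture, most likely through epithelial organisation, and would not claim a specific signalling role. Before adding dDAVP, measure transepithelial resistance and tracer leak, and examine ZO-1, E-cadherin and apical and basolateral markers, since a confluent appearance is insufficient. Also check V2 receptor expression, the acute cAMP response and induction by a permeable cAMP analogue. A better test would be inducible depletion after the monolayer has matured, with E-cadherin disruption as a comparison. A specific role becomes credible if induction falls while barrier function, polarity and differentiation remain intact.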